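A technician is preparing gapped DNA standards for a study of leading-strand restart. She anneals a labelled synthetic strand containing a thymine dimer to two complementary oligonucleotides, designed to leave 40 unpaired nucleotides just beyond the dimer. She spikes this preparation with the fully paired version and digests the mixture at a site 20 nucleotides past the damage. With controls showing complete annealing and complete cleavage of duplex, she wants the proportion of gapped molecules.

Let G be the gapped signal and D the duplex signal. The enzyme needs paired DNA, so G survives and D is cut. In a replication reaction, resistant lagging-strand daughters would add a term L, making the surviving signal G + L and calling for sites out to about 85 nucleotides and strand identification. These molecules were made by annealing, so L is zero. The single digest therefore gives the answer directly: gapped fraction = uncut / (uncut + cut) = G / (G + D).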